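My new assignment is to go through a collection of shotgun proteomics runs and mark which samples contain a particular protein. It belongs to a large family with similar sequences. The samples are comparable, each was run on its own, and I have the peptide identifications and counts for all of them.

Samples lacking the gene may still give several unique peptides, so two won't prove presence, and I can't require zero for absence. I'll keep member-exclusive peptides and calculate each sample's coverage of the residues they cover across all runs. Then I'll plot that against their mean abundance and look for a gap. Strong, nearly complete signal means present, patchy traces mean probably absent, and anything else stays unresolved. Mixed tandem mass tag batches would defeat coverage, requiring intensity comparisons with same-batch known negatives. Either way, I'll confirm calls independently.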